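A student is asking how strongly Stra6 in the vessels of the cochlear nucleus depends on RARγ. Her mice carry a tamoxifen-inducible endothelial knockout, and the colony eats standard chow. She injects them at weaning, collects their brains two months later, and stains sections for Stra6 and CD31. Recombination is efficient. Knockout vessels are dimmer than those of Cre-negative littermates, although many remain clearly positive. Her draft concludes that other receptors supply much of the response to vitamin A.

**1. Does the staining justify her conclusion?**

It does not. Chow is rich in vitamin A, so Stra6 was induced while RARγ was still present. That expression can outlast deletion by weeks and resemble compensation, which also makes a longer wait unreliable. Survival of old protein is a plausible but unproven explanation.

**2. How should she schedule the next cohort?**

She should delete the receptor while Stra6 is still low. Dams start vitamin A-free food at embryonic day 14, and pups stay on it after weaning, with their growth monitored. Starting at weaning might fail because the liver stores vitamin A. At four weeks, both genotypes receive 2 mg tamoxifen intraperitoneally daily for three days. At five weeks, they switch to 14,000 IU/kg vitamin A, and she collects at six. Some mice of each genotype stay depleted throughout.

**3. How does she measure dependence?**

She scores the Stra6-positive percentage of CD31-positive vessel length, separating strong from weak staining. Induction is refed minus depleted signal, and dependence is 1 − (knockout induction / control induction). Depleted signal must be low, and refed controls should match continuously supplemented mice. The answer applies to induction, since maintenance may work differently.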